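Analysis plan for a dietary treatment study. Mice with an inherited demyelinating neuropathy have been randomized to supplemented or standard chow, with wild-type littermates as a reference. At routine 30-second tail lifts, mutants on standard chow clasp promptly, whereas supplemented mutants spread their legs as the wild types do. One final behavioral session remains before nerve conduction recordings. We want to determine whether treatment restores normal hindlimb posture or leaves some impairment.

The primary outcome will be the angle between the hindlimbs at 4–5 minutes of a single, continuous six-minute tail suspension. Partial rescue could leave a mild neuropathy, in which the legs can stay apart for one or two minutes before gradually converging. Wild types mostly remain spread throughout. A brief lift could therefore make partial and complete recovery look alike.

Subject to ethical approval and stopping rules for distress, supplemented mutants and wild types will be filmed ventrally while hanging from a fixed support. Mutants that clasp immediately will be recorded as impaired without prolonged suspension.

A blinded assessor will measure the heel–tail base–heel angle every ten seconds, omitting twists and climbs. Each mouse will contribute one mean for 1–2 minutes and one for 4–5 minutes. We will report group differences with confidence intervals for both windows and for the late-minus-early change.

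Because these windows are unvalidated in treated animals, we will also display angles by minute. A narrower late angle will suggest residual impairment. A normal one will not establish full rescue, and either result will be interpreted alongside rotarod and conduction data.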